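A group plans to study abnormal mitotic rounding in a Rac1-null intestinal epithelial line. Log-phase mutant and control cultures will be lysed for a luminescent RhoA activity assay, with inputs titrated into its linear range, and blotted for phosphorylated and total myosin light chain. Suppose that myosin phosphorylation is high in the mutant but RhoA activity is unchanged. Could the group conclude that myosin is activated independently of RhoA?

Model answer: Saturation might be suspected of flattening the difference, but the titrated inputs exclude it.

The inference assumes that a population's total speaks for each kind of cell within it. It fails when subgroups differ, since unresponsive members weaken a signal and contrary ones subtract from it. Antibiotic-treated bacteria illustrate this: their individual Raman spectra can shift in opposite directions or not at all, leaving a mean that makes a susceptible strain look resistant.

A log-phase culture contains every cell-cycle stage, and relatively few cells are nearing mitosis. A substantial RhoA increase in those few could vanish into assay noise. The group might then hunt for another route to myosin while overlooking the real one.

The conclusion is therefore premature. Rac1 loss in kidney collecting duct cells raises RhoA activity in G2 without an evident rise in asynchronous lysates, and the intestinal line should be checked for the same behaviour. Alongside untreated cultures, the group should prepare G1/S cells by double thymidine block and G2 cells with roughly 9 µM RO-3306 for 16–20 hours. After verifying similar enrichment in both genotypes, they should compare active RhoA, total RhoA and myosin phosphorylation within each fraction.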